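Can a negative test miss something that was really present? The drug metronidazole fades from refrigerated eggs over weeks, for unknown reasons, and a standard added at extraction cannot reveal the earlier loss. In general, an analysis reports only what survived until it began.

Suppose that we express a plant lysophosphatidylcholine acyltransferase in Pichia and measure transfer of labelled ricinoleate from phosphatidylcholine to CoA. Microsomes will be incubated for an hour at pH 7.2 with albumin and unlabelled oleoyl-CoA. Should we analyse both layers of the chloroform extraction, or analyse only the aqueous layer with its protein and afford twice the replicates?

The product, like the drug, must outlast a wait in biological material, and any that changes goes uncounted. The incubation matches the refrigeration, though the chemistry need not match. Extra replicates might only make an underestimate more precise.

Baker's yeast microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA without albumin. Albumin rescues only oleoyl-CoA, and nearly all released ricinoleate ends as free acid, even with unlabelled ester present. For Pichia this is a suspicion, so test ricinoleoyl-CoA survival with empty-vector microsomes and your working albumin concentration.

Meanwhile, choose both layers. Unlike the vanished drug, this label is traceable: add chromatographically separated free acid to acyl-CoA, and subtract the empty-vector background. Scavenging CoA with excess dithionitrobenzoic acid should suppress transfer while leaving phospholipase release.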